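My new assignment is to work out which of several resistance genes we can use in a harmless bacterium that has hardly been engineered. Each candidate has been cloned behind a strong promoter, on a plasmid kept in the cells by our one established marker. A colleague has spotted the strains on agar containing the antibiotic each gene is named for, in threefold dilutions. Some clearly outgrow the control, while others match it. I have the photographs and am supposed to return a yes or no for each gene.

The clear positives need only confirmation by transformation. I can't yet write "no" for the rest, because each photograph tests a gene, a drug and a medium together, and changing either of the last two could rescue it.

For each apparent failure, I'll list related compounds that the gene should counter, such as carbenicillin for a β-lactamase. Every compound, including the original, gets a separate titration on agar and in broth, with the control alongside. I'll begin with 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, since a narrow window could hide between threefold dilutions.

I need two readings from each series: the first dose that completely suppresses the control, and the last that lets the marked strain grow. If they drop out together, I'll split the preceding interval. Crowded spots can look misleadingly resistant, so promising doses must also yield real plasmid-carrying transformants while a no-DNA plate stays bare.

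My report will have a row for each gene, drug and medium, with "untested" wherever that applies. For persistent failures, I'll suggest another gene against the same antibiotic.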